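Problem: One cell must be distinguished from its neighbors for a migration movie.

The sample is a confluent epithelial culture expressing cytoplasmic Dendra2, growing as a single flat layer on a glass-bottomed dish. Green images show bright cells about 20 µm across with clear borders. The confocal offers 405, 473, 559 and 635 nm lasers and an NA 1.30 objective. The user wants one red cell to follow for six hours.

Most people would first scan a small region inside the cell with 405 nm light, and here that is the right choice.

Violet light causes trouble when other Dendra2 cells lie above or below the target, because it converts protein all along the illumination cone. Such tissue calls for primed conversion, in which weak 473 nm and roughly 500-fold stronger 635 nm light are scanned together at high numerical aperture. This culture is one cell thick. The cone meets only glass below the target and medium above it, so tighter axial confinement would gain nothing.

Proceed in the usual way:

1. Bring the dish to its normal temperature and gas conditions, so that the cell and the focus stay steady.
2. Find a healthy cell using dim blue excitation, which limits bleaching. Record green and red starting images.
3. Focus midway through the cell and draw a small region at its center. Leave a margin of several micrometers, since the neighbors that matter are those beside it.
4. Scan the region briefly with low 405 nm power.
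5. Examine the red channel with 559 nm excitation. Cytoplasmic Dendra2 diffuses quickly, so the signal should spread through the cell without your scanning its edges.
6. Repeat short exposures until the cell is easy to recognize at the settings planned for the movie. Stop there, because excess violet light can bleach the protein and stress the cell.
7. Confirm that adjacent cells remain at their starting red level. If one has brightened, choose a new target and shrink the region or the dose.
8. Begin the time lapse, and watch that the marked cell keeps a normal shape and moves like the unexposed cells around it.

If the mark fades too soon, reduce the imaging exposure or frame rate before increasing the conversion dose.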